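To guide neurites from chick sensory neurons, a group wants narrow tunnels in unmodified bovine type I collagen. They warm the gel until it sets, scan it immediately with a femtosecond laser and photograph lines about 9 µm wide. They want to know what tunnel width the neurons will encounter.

Each line begins as a bubble, so an immediate photograph measures collagen held apart by gas. The final width is that opening minus whatever closes when the gas leaves, and freshly set collagen can close completely. The gel must therefore be able to hold its shape before writing begins. Age it, hydrated, for about 24 hours. That interval rests on qualitative evidence in 4 mg/ml rat-tail collagen, so write identical tunnels in bovine gels of several ages. Choose the earliest age that reliably gives open, bead-perfusable lumens after the bubbles clear, and measure those.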